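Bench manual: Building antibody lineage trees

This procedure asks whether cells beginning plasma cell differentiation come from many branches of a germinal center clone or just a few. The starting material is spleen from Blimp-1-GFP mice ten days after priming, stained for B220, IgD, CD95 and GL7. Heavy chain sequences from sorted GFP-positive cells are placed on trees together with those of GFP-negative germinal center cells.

1. Start from B220-positive, IgD-low, CD95-positive cells at every GL7 level. Differentiating cells seem to turn GL7 down, so demanding it could leave branches falsely empty.
2. On a GL7-by-GFP plot, accept GL7-positive reporter-expressing cells and add the GFP-bright cells with little or no GL7. These are mutated too and belong in the analysis.
3. Omit GL7-negative, GFP-dim cells, whose mostly germline sequences would misleadingly suggest differentiation before mutation.
4. Sequence a few omitted cells before building trees, because that exclusion has had little testing.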